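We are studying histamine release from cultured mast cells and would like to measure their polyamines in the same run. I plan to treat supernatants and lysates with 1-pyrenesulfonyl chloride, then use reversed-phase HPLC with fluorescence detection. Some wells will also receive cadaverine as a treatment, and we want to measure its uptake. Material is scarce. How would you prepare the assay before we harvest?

Spend your first runs locating all of the histamine, which costs no cells. Its fully labelled form does produce pyrene excimer fluorescence, but it can elute as three distant peaks sharing one doubly labelled mass. Cadaverine and the other linear polyamines each elute once. Support for this is narrow, so establish it on your instrument.

1. Prepare a dilution series of each amine by itself, plus a reagent blank. Record complete gradients, exciting at 350 nm and detecting near 486 nm.
2. Assign to histamine every excimer peak that tracks its concentration. If available, mass spectrometry should show about m/z 640 for each.
3. Tune the gradient for a resolution of at least 1.5 between cadaverine and the histamine product just behind it. Otherwise, cellular histamine could masquerade as cadaverine uptake.
4. Use the sum of the histamine areas for calibrants, supernatants and lysates. One peak alone wastes scarce signal and skews percentage release if its share differs between fractions.
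5. Spike both matrices to check slopes and, independently, recovery. Where slopes differ from pure standards, make standard additions before extraction and divide intercept by slope.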